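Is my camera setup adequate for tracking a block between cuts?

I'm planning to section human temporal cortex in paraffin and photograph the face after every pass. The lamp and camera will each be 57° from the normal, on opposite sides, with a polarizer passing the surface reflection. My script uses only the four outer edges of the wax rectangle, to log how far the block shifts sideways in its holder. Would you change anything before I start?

Best answer: Your setup suits that job. You are at Brewster's angle for paraffin, which causes trouble when someone needs anatomy from human neocortex: tissue contrast is weak and vertical stripes are prominent. Those users should keep the polarizer and raise the lamp a few degrees, stopping before buried tissue appears.

Your script, though, reads only the outline of the wax. Telling gray matter from white contributes nothing to that measurement, so better contrast inside the tissue would gain you nothing. Leave the lamp at 57° and track the edges as planned.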